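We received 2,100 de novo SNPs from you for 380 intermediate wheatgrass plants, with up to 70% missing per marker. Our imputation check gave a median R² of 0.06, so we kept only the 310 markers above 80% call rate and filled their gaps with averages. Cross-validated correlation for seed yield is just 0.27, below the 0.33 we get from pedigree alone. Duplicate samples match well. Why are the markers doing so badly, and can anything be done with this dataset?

Most likely, 310 markers are simply too few for this huge, outcrossing genome, and an R² of 0.06 doesn't justify dropping the rest. It measures genotype recovery, which suffers when SNPs are sparse and unordered and shallow reads miss heterozygotes. Imputation can still improve prediction, perhaps because faint relationship signals add up across markers. Matching duplicates suggest the data are worth reanalysing.

1. Restore all 2,100 SNPs, removing sites with excessive depth or heterozygosity, which often merge homoeologues. Impute all plants together with random forest (missForest, 100 trees), without phenotypes and keeping values continuous. A gain isn't guaranteed, so compare seed yield prediction against mean filling and KGD, which uses allele read counts and needs no imputation.
2. Compare the marker relationships with the pedigree. Siblings should cluster, and if they don't, check labels and the phenotype join, which duplicates cannot fully verify.
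3. Fit pedigree and markers together. This should roughly match 0.33 and may beat it. Use identical, repeated folds throughout, since a 0.06 gap could partly be noise.
4. For further gain, align the raw reads to the Thinopyrum intermedium reference on Phytozome and call again, keeping uniquely mapped reads and genotype likelihoods. This often recovers many more SNPs and gives them positions. Ask us for the FASTQ files and allele counts if you lack them.
5. Try STITCH on the alignments, checking recovery against masked, high-depth calls. Choose between that and the larger marker set in KGD by seed yield prediction.

If markers still add nothing, the next step is deeper sequencing of the existing libraries, plus the parents if available. Keep selecting on pedigree meanwhile.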